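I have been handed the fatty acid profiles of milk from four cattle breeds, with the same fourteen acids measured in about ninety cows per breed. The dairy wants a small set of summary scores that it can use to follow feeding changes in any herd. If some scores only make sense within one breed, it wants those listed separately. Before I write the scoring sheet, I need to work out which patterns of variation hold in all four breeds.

Each breed's sample carries its own noise, so even an identical pattern comes out differently in separate PCAs. The best rotation often leaves congruence below .95, and I could discard a good score over a .89. I will instead standardize within breeds and fit them together, forcing some components to have identical loadings. Holding the total fixed, I will vary that number from none to all and compare explained variance. Components that I can constrain at almost no cost go on the general sheet, though merely similar ones could slip through.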